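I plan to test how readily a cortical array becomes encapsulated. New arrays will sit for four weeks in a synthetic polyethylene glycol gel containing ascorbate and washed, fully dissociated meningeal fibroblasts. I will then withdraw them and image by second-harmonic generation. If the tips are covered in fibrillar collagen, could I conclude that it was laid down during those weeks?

You would be treating collagen on a retrieved object as evidence of new growth. That goes wrong when older material gives the same signal and can come out with the object. In the brain, normal pia can do just that, covering the tips at removal and exaggerating fibrosis. There, one matches its vessels to a pre-implant photograph, then consults recordings to distinguish displaced pia from failed penetration.

That error requires a collagenous membrane to be there already. Your gel is synthetic and your cells go in dissociated, so there is no such sheet to pick up. Yes, the covering would have formed during culture. Measure it per tip and report it as newly deposited collagen.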